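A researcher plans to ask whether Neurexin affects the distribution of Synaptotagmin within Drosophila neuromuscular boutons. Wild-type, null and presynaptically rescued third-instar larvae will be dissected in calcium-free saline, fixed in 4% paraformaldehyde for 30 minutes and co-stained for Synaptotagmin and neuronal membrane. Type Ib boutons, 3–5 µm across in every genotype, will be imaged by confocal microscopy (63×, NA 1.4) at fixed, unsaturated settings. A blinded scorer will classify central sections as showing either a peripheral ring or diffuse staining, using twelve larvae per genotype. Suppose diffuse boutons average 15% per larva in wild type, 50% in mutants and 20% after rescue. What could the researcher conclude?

Synaptic vesicles are about 40 nm across, well below the confocal resolution of roughly 0.2–0.25 µm laterally and 0.6–0.8 µm axially, so the staining shows where Synaptotagmin is concentrated without resolving individual vesicles. Could that blur make a ring look diffuse? It could in boutons around a micrometre wide, but these are 3–5 µm across, so a central section comfortably separates rim from interior. Bouton size and imaging settings are also the same across genotypes, leaving blur no way to produce a rise from 15% to 50% and then reverse it on rescue.

The researcher can conclude that Neurexin is needed for the normal peripheral distribution of Synaptotagmin in type Ib boutons, provided that the difference is consistent across the twelve larvae per genotype. Blinding guards against biased scoring. The return to 20% ties the defect to loss of Neurexin and shows that presynaptic expression is enough to restore the pattern almost fully. The finding concerns protein distribution at the scale of the bouton, and leaves open the mechanism by which Neurexin maintains it.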